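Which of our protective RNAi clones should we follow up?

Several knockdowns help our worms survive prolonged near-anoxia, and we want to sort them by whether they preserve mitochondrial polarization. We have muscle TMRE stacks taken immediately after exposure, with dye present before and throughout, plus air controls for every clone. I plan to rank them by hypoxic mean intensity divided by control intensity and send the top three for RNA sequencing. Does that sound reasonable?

Fix the intensity measurement before paying for sequencing. Severe hypoxia produces mitochondrial protein aggregates that stain with TMRE, including in wild-type animals. A clone with many aggregates could rank highly despite depolarization, while one that prevents aggregation could look dim and be discarded.

Give every clone two scores. For potential, subtract the background of matched unstained worms and mask mitochondria in individual slices, keeping faint ones. Find compact spots brighter than the adjoining mitochondrion, using settings tuned on blinded annotations and held constant across conditions. Expand the spots by roughly one resolution width and delete them from the mask. Take the median of what remains per worm, divide by that clone's same-day air control, and rank on this value. For aggregation, report puncta per field alongside the fraction of area removed.

The size of the distortion has not been established, so see whether your shortlist changes with exclusion or with detection settings. Knockdowns may also fragment mitochondria, and polarized fragments can pass for aggregates. Test the detector in an aggregate reporter strain, and verify that FCCP collapses the signal you kept.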